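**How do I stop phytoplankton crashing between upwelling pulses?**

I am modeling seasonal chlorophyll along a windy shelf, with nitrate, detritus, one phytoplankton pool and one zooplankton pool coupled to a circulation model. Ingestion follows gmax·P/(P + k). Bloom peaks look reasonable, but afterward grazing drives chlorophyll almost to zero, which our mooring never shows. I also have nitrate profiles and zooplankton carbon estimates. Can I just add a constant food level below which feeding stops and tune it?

**Best answer**

Yes. A constant threshold becomes a problem when grazers of many sizes share it while small and large phytoplankton compete. It can then favor tiny cells and leave diatoms scarce despite believable chlorophyll, which calls for thresholds that rise with grazer volume. You have one phytoplankton pool and one grazer pool, so there is no competition among sizes to distort. The ordinary approach suits your model.

1. Express phytoplankton biomass P, the half-saturation constant k and the threshold T in the same units. If your model tracks nitrogen, convert with its own carbon-to-nitrogen ratio.

2. Pick a first value for T. Convert the typical chlorophyll minimum between pulses to carbon, using your model's carbon-to-chlorophyll ratio, and start somewhat below that.

3. Calculate the available food as X = max(P − T, 0).

4. Replace specific ingestion with gmax·X/(X + k). Multiply by zooplankton biomass to obtain the phytoplankton loss, and use that same flux for zooplankton growth and waste so that mass is conserved.

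5. Run with your starting T, half of it and twice it. Keep the forcing and other parameters fixed, and let each run settle into its seasonal cycle. Retain the original run as a control.

6. Compare chlorophyll minima, peak heights and bloom timing with the mooring. Choose T using part of the record, then check it against the remainder.

7. Check nitrate and zooplankton carbon too, since a threshold set too high can starve the grazers even when chlorophyll looks acceptable.

Phytoplankton can still fall below T through mixing, sinking or other mortality, because the threshold only shuts off grazing. If the crashes persist, inspect those terms next. Otherwise, report T as a fitted parameter, show how sensitive the results are to it, and carry on with your seasonal analysis.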